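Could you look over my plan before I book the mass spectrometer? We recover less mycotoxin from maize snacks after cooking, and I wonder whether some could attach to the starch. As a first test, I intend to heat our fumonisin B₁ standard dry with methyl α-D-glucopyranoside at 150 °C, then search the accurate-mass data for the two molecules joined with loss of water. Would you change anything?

Your plan is sound. I would insist on digested starch if you were testing citrinin, which methyl glucoside can consume without yielding detectable conjugates, and whose sugar products also lose CO₂. You have fumonisin B₁, which forms ordinary esters with this model through its side-chain acid groups.

Heat the mixture in triplicate, with each component alone as a control. Search for toxin + glucoside − H₂O, which adds 176.068 Da and gives [M+H]⁺ 898.464, and confirm by fragmentation. A hit shows that binding is chemically possible, after which you can examine the snacks.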